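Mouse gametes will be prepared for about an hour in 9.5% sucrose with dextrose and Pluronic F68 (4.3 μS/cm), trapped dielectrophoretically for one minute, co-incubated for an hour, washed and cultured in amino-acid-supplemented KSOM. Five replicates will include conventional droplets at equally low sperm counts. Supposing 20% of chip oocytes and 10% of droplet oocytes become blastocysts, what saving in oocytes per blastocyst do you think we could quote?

Let's start with what we are counting. A blastocyst shows that an egg was activated and developed, but mouse eggs can do that without sperm. If the chip did nothing for fertilization, could an hour in nearly ion-free sucrose followed by an electric field produce the extra blastocysts?

To erase the advantage, one in ten chip oocytes would have to become a parthenogenetic blastocyst. Most activated eggs extrude the second polar body and become haploid, and these reach blastocyst poorly, so we would need widespread activation or frequent diploidization. The sucrose is roughly isotonic. Electrical activation normally relies on membrane pores admitting calcium, whereas this buffer has almost none, and its low conductivity keeps both heating and membrane voltage small at typical trapping frequencies. Some activation from handling is possible, but enough to explain the whole gap seems unlikely. Sperm-free chip oocytes would be a cheap way to confirm that.

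We might also worry that the buffer harms development, but any loss up to the blastocyst stage is already included in the 20%, provided we count every starting oocyte.

So we need 1/0.20, or five, oocytes per blastocyst on the chip, against 1/0.10, or ten, in droplets. We can quote five fewer oocytes per blastocyst, a 50% saving, relative to conventional droplets at the same low sperm count. That figure describes the whole chip procedure and blastocyst yield, and it does not extend to IVF at normal sperm counts or to live births.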